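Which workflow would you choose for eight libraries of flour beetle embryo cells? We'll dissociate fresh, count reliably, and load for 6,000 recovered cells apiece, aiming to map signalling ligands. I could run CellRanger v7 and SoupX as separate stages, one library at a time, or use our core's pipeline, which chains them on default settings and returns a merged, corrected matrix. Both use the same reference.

**Top answer**

The important difference is whether you see what has been classed as a sample before it is used to calibrate a correction. A calibration can't tell that some of its inputs are really blanks. It reads them as very dirty samples and may prescribe too much cleaning for the rest.

For you, that would mean empty droplets passing as embryo cells, probably raising SoupX's estimate and stripping scarce ligand transcripts. In a merged matrix, the loss could pass for variation between embryo collections.

Take the staged route. With fly pupal material, CellRanger v7 sometimes calls far beyond expected recovery, and the low-UMI excess can increase estimated contamination severalfold. Whether beetle embryos behave that way needs checking, which takes only a call count and a log UMI histogram per library.

Where calls are well over 6,000 and there is a separate low peak, rerun with `--force-cells=7200`. The 20% margin is just a starting point, and you should enlarge it if the low peak no longer shows. Next, place a threshold at the trough of that particular histogram. Keep any low-count cluster with distinctive markers, as it may be a real RNA-poor type, and drop the other barcodes below the line. Recluster and run SoupX with the complete raw matrix, checking that slightly different caps give about the same estimate before you correct and merge.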